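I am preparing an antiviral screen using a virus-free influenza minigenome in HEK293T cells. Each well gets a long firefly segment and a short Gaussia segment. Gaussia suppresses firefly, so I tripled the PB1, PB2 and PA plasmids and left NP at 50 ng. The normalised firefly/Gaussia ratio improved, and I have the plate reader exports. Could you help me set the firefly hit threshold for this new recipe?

Your polymerase went up while NP stayed at 50 ng. That can lower both signals, especially firefly, even as the normalised ratio improves, leaving you little room to detect inhibition. NP may become scarce, although that explanation is unproven. Settle the recipe before the threshold.

1. Pilot baseline, extra NP, extra polymerase and all four plasmids tripled. Equalise total DNA with empty vector.
2. Run each reporter alone and both together in every condition, with replicates and background wells.
3. Divide each raw signal by its baseline counterpart to measure output.
4. Measure balance within each condition as R = (firefly together / Gaussia together) / (firefly alone / Gaussia alone). If R rises, inspect all four readings, because a fall in firefly alone can cause this.
5. Accept a recipe as a rescue only if raw firefly rises in wells containing both reporters. Scaling all four plasmids is the best candidate.

Then set your threshold from the raw firefly means and scatter of vehicle and background wells under that recipe. A fold gain in R cannot predict that window.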